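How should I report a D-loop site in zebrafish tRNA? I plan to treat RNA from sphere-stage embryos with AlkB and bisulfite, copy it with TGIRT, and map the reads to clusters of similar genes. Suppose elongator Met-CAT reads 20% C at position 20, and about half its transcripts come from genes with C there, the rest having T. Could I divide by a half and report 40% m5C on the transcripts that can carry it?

No, hold back both figures. This cluster does retain C20 in such libraries, but nobody has resolved which members supply it. Several zebrafish clusters show misincorporation there even without bisulfite, probably because TGIRT inserts G opposite a modified uridine, giving C in the read.

Retention is roughly f·m + (1−f)·e, where f is the share of transcripts encoding C, m is their conversion-resistant fraction, and e is how often U members read as C. Your 20% fits m = 0.4 with e = 0, but it fits m = 0 with e = 0.4 equally well. Dividing could simply double an artefact.

Split your RNA into untreated, AlkB-only and AlkB-plus-bisulfite libraries. Try sorting reads into members by differences that survive conversion, never by position 20 or another C/T difference, and count Cs in each group.

If U members read as C without bisulfite and they alone show C after it, report an artefact. If C members retain C while neighbouring cytosines convert, check for leftover m3C and validate independently. If the members cannot be separated, report unresolved C retention.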